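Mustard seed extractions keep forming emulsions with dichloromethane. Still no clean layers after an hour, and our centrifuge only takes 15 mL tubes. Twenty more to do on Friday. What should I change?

Remove the seed solids before adding dichloromethane, and invert gently instead of shaking, since protein, mucilage and fine particles stabilize these emulsions. Try this on one sample before Friday:

1. Scale down to about 0.5 g of seed in 5 mL of water so everything fits your centrifuge.
2. If you're measuring isothiocyanates, finish the enzyme incubation first and leave the solids in, since they retain product. Otherwise, spin them out.
3. Add 0.5 g of salt and 5 mL of dichloromethane, then invert 20 times, venting carefully.
4. Spin for 10 minutes at about 2,000 g in suitably rated, solvent-compatible tubes. Collect the bottom layer and extract again.

Rescue existing emulsions by spinning them in portions or filtering through Celite. If the trial still emulsifies, try acetonitrile with QuEChERS salts, checking recovery first.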